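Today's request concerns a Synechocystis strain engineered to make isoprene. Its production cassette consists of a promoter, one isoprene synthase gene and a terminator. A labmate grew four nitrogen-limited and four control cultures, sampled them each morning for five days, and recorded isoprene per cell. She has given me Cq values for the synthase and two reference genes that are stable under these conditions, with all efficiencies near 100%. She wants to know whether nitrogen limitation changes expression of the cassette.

Is one target enough here? It would worry me if it were standing in for a cluster of synthesis, tailoring and transport genes, because members of an operon can respond in different directions and each needs its own assay. This cassette contains just one gene, and she measured it. There are no neighbors for it to misrepresent, so the ordinary analysis answers her question.

For each sample, I will average the technical replicates and subtract the mean Cq of the two references from the synthase Cq. Control ΔCq minus nitrogen-limited ΔCq is then the log2 fold change for that morning, and raising two to that power gives the expression ratio. Since the same cultures were sampled repeatedly, I will fit treatment, day and their interaction with a random effect for culture.

She will get one expression curve with confidence intervals, drawn next to her isoprene measurements, and a statement of how much the cassette's transcript changed and when. I have no further primers to order, so I can finish this afternoon.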